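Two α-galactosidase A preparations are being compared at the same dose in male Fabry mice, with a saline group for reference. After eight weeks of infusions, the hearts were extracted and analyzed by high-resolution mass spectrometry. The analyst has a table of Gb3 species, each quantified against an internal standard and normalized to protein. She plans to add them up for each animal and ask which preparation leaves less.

Whether that sum is a fair measure follows from what goes into it. Write the untreated load as N + H, where N responds to enzyme and H does not. A preparation that leaves a fraction f of the responsive pool gives a total of fN + H. Two preparations therefore give the ratio (f₁N + H)/(f₂N + H).

When H is substantial, this ratio is dragged toward one. That happens in Fabry mouse kidney, where Gb3 with extra ceramide hydroxyls survives treatment and the comparison belongs on the non-hydroxylated species.

These extracts come from heart, which in these mice lacks that hydroxylated pool. Setting H to zero cancels N and leaves f₁/f₂, exactly the quantity the analyst wants. Total Gb3 is the right endpoint, and dividing it into classes would gain nothing.

She should sum the species for each mouse as planned and take natural logarithms. Exponentiating the difference between treatment means, and its confidence limits, gives the ratio of geometric means and its interval. She can then report each preparation's percent remaining as 100 × treated/saline.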